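A toxicologist would reasonably expect dying kidney cells to release the injury marker KIM-1. In perfused kidney chips, however, some compounds kill cells without raising it. The marker must be both made and shed, and these compounds possibly hinder shedding.

Likewise, a screen that selects T cell receptor chains by cell multiplication rejects some that enable tumour killing, perhaps because the tumour gives too little of the extra stimulation needed for division. In each case, the signal has a requirement that the event itself lacks.

Exercise

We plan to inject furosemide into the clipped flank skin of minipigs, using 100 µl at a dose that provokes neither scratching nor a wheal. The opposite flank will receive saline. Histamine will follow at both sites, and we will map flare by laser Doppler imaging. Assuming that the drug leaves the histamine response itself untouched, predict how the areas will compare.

Solution

Equal areas are not assured. Scratching requires a sensation, much as KIM-1 release requires shedding, and a wheal requires leakage, much as division may require a further stimulus. Vessels can dilate while both signs stay negative. The drug side may thus show more flare, which would be misread as heightened histamine sensitivity. The cases share a weakness of measurement, with no common mechanism implied.

Absence of itch and wheal does not establish absence of flare. In human forearm, 100 µl of saline yields around 3 cm², and 1 mg furosemide can roughly double it. Even the human findings vary among laboratories, so both direction and size must be checked in pigs.

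Run four conditions: drug and saline, each with and without histamine. Scan before injection, every minute for ten minutes, and at matched times after challenge. Calculate (drug with histamine − saline with histamine) − (drug alone − saline alone). This should be near zero if the drug merely contributes its own flare, provided that the areas are roughly additive.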